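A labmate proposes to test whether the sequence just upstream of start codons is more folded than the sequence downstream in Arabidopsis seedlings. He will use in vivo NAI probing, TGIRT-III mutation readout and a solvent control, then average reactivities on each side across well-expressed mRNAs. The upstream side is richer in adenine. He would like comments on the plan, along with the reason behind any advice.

Most people would normalize all bases together and average, but averages retain composition effects. In this assay adenine, ordinarily a strong responder, gains the fewest mutations, which could make the upstream side look folded. Evidence is limited and the reason is unknown. Less modification by NAI, poorer recording by the enzyme, and real pairing or protein shielding are all possible.

He should plot raw treated and control rates by base. If adenine lags, he should examine known unpaired, accessible sites, where weakness would implicate the assay. He should claim greater upstream folding only if the difference survives dropping adenines.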